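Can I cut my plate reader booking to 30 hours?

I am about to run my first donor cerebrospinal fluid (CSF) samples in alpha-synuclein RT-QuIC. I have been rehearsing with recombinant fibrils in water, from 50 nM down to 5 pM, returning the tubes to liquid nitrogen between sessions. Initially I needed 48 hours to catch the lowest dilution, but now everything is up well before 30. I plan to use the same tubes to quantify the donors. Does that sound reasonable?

Keep the 48 hours, and book extra for the CSF. Your tubes have probably changed. Once fibrils are diluted in water, snap-freezing and thawing can make them seed earlier, with the lowest concentrations gaining most and five cycles doing more than one. Seeds diluted in CSF show no obvious gain. You could therefore stop before real positives appear and underestimate the ones you catch.

Here is what I would do.

1. Retire those tubes from calibration. Store concentrate in single-use portions and dilute it anew for each plate, noting separately any freezing before and after dilution.
2. Build the donor calibration in seed-negative CSF. Even fresh water standards can mislead, because CSF helps seeding in some setups and strongly hinders it in others.
3. Put an equal fibril dose into negative CSF from several people, with water alongside. This reveals your assay's direction and the donor spread, which can be hours and may partly reflect lipoproteins.
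4. Choose a run length that covers your weakest standard plus the slowest donor's delay, with a margin. Get red cell counts too, as blood you cannot see can add a few hours.
5. Test the freezing explanation by taking full series through zero, one and five cycles in both water and CSF. Run them side by side in replicate, three separate times, with unseeded wells that should stay flat. The evidence comes from a single laboratory, so do not assume it applies to patient seeds, slow freezing or long storage.
6. Score traces blind, using the last baseline reading as the lag, and fit lag = a − b × log10(concentration) where the points are linear.
7. Express any sample delay Δt relative to equally concentrated standards as apparent/true = 10^(−Δt/b). Standards running half of b early make samples read about threefold low. Check the slopes as well, since a flattened curve cannot be rescued by adding a fixed time.

Even with good standards, present concentrations compared across donors as approximate.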